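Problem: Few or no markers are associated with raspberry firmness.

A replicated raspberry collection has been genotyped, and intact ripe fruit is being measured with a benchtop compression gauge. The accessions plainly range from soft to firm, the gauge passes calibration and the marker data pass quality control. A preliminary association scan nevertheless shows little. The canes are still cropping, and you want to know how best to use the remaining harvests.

Possible cause: Pressing a whole fruit may blend skin strength, flesh texture, size and turgor. In strawberry, trained people rating skin and flesh separately can recover far more genetic signal than such gauges. Support is limited even there, so treat its use in raspberry as a test.

Remedy: Agree on one handling technique and train everyone on two scales of 1 to 9, fragile to strong for rubbed skin and soft to firm for squeezed flesh. Take gauge readings first, because handling softens fruit, and give both ratings on the day of harvest. Log who rated each berry and when.

Analyze each measure separately as genotype (fixed) + picking date (random) + assessor (random) + error. Repeat the scan using adjusted means weighted by replication.

Check: Calculate H² = Vg/(Vg + Ve/r), where Vg and Ve are genotypic and residual variances and r counts replicates. Correlate genomic predictions with withheld means across about 100 random 80:20 splits. Retain both ratings as your main traits unless the gauge does equally well. Merely correlating with them does not qualify it.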